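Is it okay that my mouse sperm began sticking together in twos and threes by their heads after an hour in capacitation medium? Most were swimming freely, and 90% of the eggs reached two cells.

Yes, that's normal. Mouse sperm commonly stick head to head in twos and threes as their surfaces change during capacitation. With most swimming freely and 90% of eggs reaching two cells, there's no reason to change anything.

Take your insemination aliquot from the edge of the drop, where the best swimmers gather. I'd only check sperm concentration and the medium if large clumps began trapping most of the sperm and fertilization fell.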